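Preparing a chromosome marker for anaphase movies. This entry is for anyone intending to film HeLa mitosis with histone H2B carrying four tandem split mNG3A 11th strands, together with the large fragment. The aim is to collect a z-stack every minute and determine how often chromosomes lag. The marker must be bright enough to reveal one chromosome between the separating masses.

1. Start from redesigned strands. In this system, a native four-copy tag exceeds a single copy by only about a third, whereas a good redesign slightly more than doubles it.
2. Shorten every repeat by its last three residues, Asp-Met-Met, and append one or two aspartates. Prepare both forms with and without tyrosine replacing phenylalanine 12, giving four candidates to choose among.
3. Clone each on H2B at four copies, because performance in the array is what matters. Include the native array as the standard to beat.
4. Use 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well of a 24-well plate. This is adequate for screening, though full occupancy is not assured.
5. Express green intensity relative to a co-expressed reference fluorophore, so that uneven transfection does not pick the winner.
6. Reject candidates that form aggregates in strongly expressing cells, since a bright speck could be mistaken for a lagging chromosome.
7. Film with the brightest remaining candidate that surpasses the native array.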